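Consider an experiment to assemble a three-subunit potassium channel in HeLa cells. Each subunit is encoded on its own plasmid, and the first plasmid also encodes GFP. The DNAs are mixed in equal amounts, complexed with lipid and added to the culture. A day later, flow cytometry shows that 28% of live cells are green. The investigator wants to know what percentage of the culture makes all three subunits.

Answering 28% would count cells that lack a subunit. Lipofection delivers thousands of plasmid copies per cell, yet only about half of expressing cells may detectably express all three plasmids, or a third with four. Extra DNA adds toxicity without closing this gap. Give each plasmid its own reporter, compensate with single-plasmid transfections, and set each threshold on cells given every plasmid except that one. Count live singlets above all three thresholds, and report the any-positive fraction separately. These rough proportions rest on one cell line and reagent, so measure your own.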